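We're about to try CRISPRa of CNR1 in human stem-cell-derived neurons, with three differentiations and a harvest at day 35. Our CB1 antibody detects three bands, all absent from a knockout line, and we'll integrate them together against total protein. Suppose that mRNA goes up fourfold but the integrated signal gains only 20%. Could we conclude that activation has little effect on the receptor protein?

Not from that number, since it folds three distinguishable things into one. Parts that don't respond drag a combined measure towards no change, however strongly another part reacts. A plant given a virus resistance gene may stay much greener yet curl as badly as ever, and a single severity rating then makes useful protection look feeble.

Your bands are like those symptoms. A 20% gain could be a small rise in all three, or the tripling of one that starts with a tenth of the signal. You could discard an effective system by confusing the two.

The second kind of result can occur in mouse neurons. With the Immunogenes antibody, Cnr1 activation can increase a faint 45 kDa band two- to fivefold while the main 33 kDa band holds steady. Absence from a knockout is therefore no promise of responsiveness. Other labs' findings are mixed, and for your cells this is only a suspicion. Check it by measuring each band in its linear range against its own control, without assuming that the faintest or heaviest will respond. Confirm any responder in independent differentiations, and report all three.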